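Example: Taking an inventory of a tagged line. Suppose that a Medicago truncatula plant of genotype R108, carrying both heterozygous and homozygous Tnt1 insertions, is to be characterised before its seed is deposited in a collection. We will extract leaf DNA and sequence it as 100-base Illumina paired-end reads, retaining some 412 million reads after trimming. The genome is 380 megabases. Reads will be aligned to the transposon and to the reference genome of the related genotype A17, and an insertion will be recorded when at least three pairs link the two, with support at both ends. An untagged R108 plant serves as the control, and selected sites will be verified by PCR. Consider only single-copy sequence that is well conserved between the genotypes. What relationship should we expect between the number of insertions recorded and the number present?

The number recorded should closely match the number present in these regions, including both heterozygous and homozygous insertions.

An undercount would arise if sequencing were too shallow to supply three linking pairs with support at both ends. Here, 412 million reads of 100 bases give about 41 gigabases, or 108-fold coverage of a 380-megabase genome. Even a heterozygous insertion is covered about 54-fold. With ordinary fragment lengths, each of its junctions should be spanned by roughly tens of pairs, far above the threshold. Chance sampling will therefore miss very few, if any, and further sequencing would scarcely change the count.

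Because the flanking sequence is single-copy and well conserved, the genomic reads should align uniquely to A17. False calls should also be rare, since random chimeric fragments are unlikely to support both ends of the same site, and the untagged control will expose recurring alignment artefacts. We can take the list as an essentially complete inventory for these regions and expect the selected sites to be confirmed by PCR.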